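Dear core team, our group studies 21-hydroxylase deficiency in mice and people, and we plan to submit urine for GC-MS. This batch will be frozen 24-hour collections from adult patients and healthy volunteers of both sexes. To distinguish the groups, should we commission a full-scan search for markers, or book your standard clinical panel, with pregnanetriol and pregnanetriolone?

A fixed panel assumes that the subject makes the metabolites on the list. When the list comes from another species, the informative product may go unrecorded. Adult mouse adrenals lack CYP17A1, and mice hydroxylate the accumulating progesterone extensively. Their demonstrated marker in both sexes is tetrahydroprogesterone with three additional hydroxyls, which human analogy misses, while tetrahydrocorticosterone helps only in females.

That trouble requires a mismatch between the species behind the panel and the species sampled, and your donors are all human. Their adrenals express CYP17A1, so 17-hydroxyprogesterone accumulates and yields the very metabolites that our panel measures. Please book the standard panel, and we will report pregnanetriol and pregnanetriolone as usual.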